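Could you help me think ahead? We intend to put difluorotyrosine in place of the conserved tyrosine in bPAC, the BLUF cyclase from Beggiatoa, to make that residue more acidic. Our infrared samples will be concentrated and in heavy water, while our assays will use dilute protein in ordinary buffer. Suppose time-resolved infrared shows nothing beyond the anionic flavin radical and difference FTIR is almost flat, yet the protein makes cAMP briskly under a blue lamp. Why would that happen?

That combination occurs in vitro in the related cyclase OaPAC, where an apparently stalled variant has catalytic efficiency close to wild type. Its cause has not been established, and for bPAC it is a possibility you will need to test.

Each flash might make too little light state to see, while the lamp builds up enough for catalysis. Some molecules might already be active in darkness and cancel out of the difference spectrum. The protein might also behave differently in your two sample conditions.

Start by running the variant, wild type and a no-enzyme blank at saturating ATP, both unlit and continuously lit. Keep the dark rates in absolute units, because activity under a lamp does not by itself show regulation. Next, vary ATP to obtain kcat and KM separately. Compare dark and illuminated flavin absorption too, treating even a slight red shift as a tentative clue whose link to activity needs checking in bPAC.

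Let the rates decide the description. Call the variant photoactive if light increases turnover, and constitutively active if it works equally well without light.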